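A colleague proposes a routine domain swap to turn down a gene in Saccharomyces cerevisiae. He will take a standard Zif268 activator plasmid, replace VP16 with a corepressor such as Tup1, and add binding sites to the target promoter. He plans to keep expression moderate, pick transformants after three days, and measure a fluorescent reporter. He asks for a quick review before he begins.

The plan needs a different binding domain. Zif268 fused to Tup1 or the Sin3 C-terminus can impair growth so severely that colonies remain unpickable beyond a week, and moderate expression does not reliably prevent this. These fusions presumably repress genes needed for growth at unintended sites. Tolerance of the VP16 version is therefore no reassurance. TetR–Tup1 gives normal colonies and represses promoters carrying tet operators. Since he is editing the promoter anyway, he should insert tet operators, build TetR–Tup1, and confirm repression in individual cells.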